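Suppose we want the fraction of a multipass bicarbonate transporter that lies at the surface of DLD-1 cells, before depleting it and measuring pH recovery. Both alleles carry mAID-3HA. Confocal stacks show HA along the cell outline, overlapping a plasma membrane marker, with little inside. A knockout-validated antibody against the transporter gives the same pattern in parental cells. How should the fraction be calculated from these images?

The usual approach treats the HA distribution as the native distribution, which fails if the degron alters trafficking. To see why, let N be the number of fusion molecules and q(c) their fraction in compartment c. With uniform staining efficiency k and background B(c), the measured intensity is

I(c) = kNq(c) + B(c).

Subtracting background and dividing by the whole-cell total cancels kN:

q(c) = [I(c) − B(c)] / [I(cell) − B(cell)].

We actually want p(c), the native fraction. If the tag diverts a share r into a retained distribution h(c), then

q(c) = (1 − r)p(c) + rh(c).

Healthy growth cannot establish that r is small, because a minority of delivered molecules may suffice. When only the fusion is visible, a separate small-epitope knock-in is needed to approximate p.

Here the antibody already shows p in parental cells, and it matches q. Thus r is negligible and one line suffices. Calculate q within the plasma membrane mask for each cell, summarize across independent cultures, and proceed to depletion.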